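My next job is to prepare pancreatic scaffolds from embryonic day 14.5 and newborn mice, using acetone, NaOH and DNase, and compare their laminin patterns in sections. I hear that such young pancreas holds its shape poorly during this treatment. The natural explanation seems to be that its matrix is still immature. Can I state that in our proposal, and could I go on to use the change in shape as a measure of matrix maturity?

I should separate what happens from why. At these ages, mouse pancreas falls in on itself during this procedure, although the NaOH is dilute and the exposure short. Collagen and laminin stay behind, but the basement membranes no longer run unbroken. I can write that without qualification.

I can't give immaturity as the cause. It is plausible, and it fits with protection mattering less by two weeks after birth, but it is unproven. Injury from these particular reagents could also be responsible. So I can't build a maturity score on it either, since I might just be scoring processing damage.

Fortunately, the remedy doesn't wait on the explanation. Crosslinking with the carbodiimide EDC before extraction keeps the architecture and basement membranes looking native, and cellular staining still disappears. That success doesn't prove immaturity, because extra bonds could also protect against chemical damage.

At the bench, I will start by agitating tissue of both ages in 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. The whole comparison depends on this coming first. I will rinse with water afterward and between the later steps.

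The newborn organs will then get 2 hours of acetone with a change halfway, 10 mM NaOH until transparent at about 20 minutes, and 500 U of DNase I for 2 hours at 37°C. The embryonic ones will get the same reagents for 30 minutes, about 8 minutes and 30 minutes. I will stain for laminin, nuclei and E-cadherin, with native pancreas of each age as my reference.

For the proposal, I will write: "Embryonic and newborn mouse pancreas collapses during acetone, NaOH and DNase treatment, possibly because its matrix is immature. Brief prior crosslinking with EDC preserves its architecture." I am dropping the maturity score and crosslinking both age groups.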